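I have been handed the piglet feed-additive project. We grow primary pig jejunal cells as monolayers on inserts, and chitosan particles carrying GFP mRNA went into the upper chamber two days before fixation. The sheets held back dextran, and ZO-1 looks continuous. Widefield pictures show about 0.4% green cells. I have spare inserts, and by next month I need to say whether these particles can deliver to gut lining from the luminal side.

First I need to know where those green cells sit. Unpolarized cells could be lying on the sealed sheet and catching the dose without affecting dextran or ZO-1. Counting the top layer would favor them. I'll take confocal stacks, inspect each positive in XZ and YZ, and keep separate tallies for cells sharing the junctional belt and cells above it. My figure will be integrated positives over all integrated cells. Epithelia also expel cells, though, so before dismissing any overlying positives I'll check undosed inserts, earlier fixations and apical washes.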